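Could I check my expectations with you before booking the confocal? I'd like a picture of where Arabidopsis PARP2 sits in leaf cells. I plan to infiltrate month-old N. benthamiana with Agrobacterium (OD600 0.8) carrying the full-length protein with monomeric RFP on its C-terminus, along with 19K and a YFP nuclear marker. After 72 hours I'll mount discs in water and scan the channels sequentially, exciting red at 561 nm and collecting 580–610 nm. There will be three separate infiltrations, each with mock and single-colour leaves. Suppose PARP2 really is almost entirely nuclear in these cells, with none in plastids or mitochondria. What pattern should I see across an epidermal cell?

Let's draw a pavement cell first. We have a jigsaw outline, a huge vacuole, a thin rim of cytoplasm with a few small chloroplasts, and a nucleus roughly 10 µm across, often pressed against the wall. Now we ask what could put red anywhere other than where PARP2 belongs.

Could the tag choose the location? It would need a targeting signal or a strong tendency to stick somewhere, and monomeric RFP has neither. On its own, at about 27 kDa, it diffuses through both cytoplasm and nucleus. Our fusion is roughly 100 kDa, too large to cross nuclear pores efficiently without active import, so strong nuclear accumulation would reflect PARP2. Clipped-off RFP could add a faint cytoplasmic rim, but a substantial share would have to be cleaved to obscure the pattern, and we have no particular reason to expect that.

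Could chloroplasts look like a second location? Chlorophyll emits mainly beyond 650 nm, well clear of our 580–610 nm window. YFP is barely excited at 561 nm, and we are scanning sequentially. Wounded cells can glow in this range, so we'll image away from the cut edge and syringe mark, with the mock and single-colour leaves setting the background.

So we should see one bright red nucleus in each expressing cell, coinciding with the YFP marker, while the cytoplasm, vacuole and plastids stay at or near mock levels. The signal needn't be uniform within the nucleus, since the nucleolus may differ from the nucleoplasm, and brightness will vary between cells. A short z-stack will catch nuclei outside the focal plane, and a transmitted-light image will supply the cell outlines, which should be almost invisible in red. We can book the confocal with the plan as it stands.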